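You cannot deprive a system of something that its surroundings keep providing. Consider cultured cells given a drug that stops an enzyme from making a signalling lipid. Low doses may seem ineffective, possibly because the serum bathing the cells contains that very lipid. The enzyme's role is then underrated, and a related enzyme gets the credit. What generalises is that closing the route you know about may leave another open.

Now take a scheduling problem.

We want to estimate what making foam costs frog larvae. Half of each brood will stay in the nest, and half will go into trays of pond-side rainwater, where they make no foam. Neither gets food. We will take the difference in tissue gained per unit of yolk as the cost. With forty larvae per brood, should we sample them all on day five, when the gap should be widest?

Withholding food is our drug, and the rainwater is our serum. It may offer microbes and debris to one group alone, and whatever those add would be booked as the cost of foam. Waiting could widen the gap for the wrong reason, and more replicates would only make that error more precise.

Larvae in apparently clean water can fill their guts and defecate within two days, when their nest mates are still loaded with yolk. That evidence comes from one species and does not tell us how much they gain. So spread the forty larvae over the split and several matched ages, concentrating on the first two days. Inspect every gut in both groups, recording yolk, foreign matter and feces separately, and base any yolk budget on the samples before foreign matter appears.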